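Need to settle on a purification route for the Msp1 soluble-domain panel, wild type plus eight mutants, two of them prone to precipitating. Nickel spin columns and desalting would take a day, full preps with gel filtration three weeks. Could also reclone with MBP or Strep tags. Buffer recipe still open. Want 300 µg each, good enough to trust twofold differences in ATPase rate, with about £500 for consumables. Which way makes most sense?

Go with nickel spin columns and desalting, keeping the His tag. Three independent preps of the panel will support twofold differences better than one polished prep each, and speed helps the unstable mutants. Loose resin in empty spin columns should keep you within £500.

- Start with 100 to 250 mL cultures induced overnight at 18 °C and about 100 µL of resin, since excess resin binds contaminants.
- Try 25 mM HEPES pH 7.5, 300 mM NaCl, 5 mM magnesium chloride, 10% glycerol and 0.5 mM TCEP, with 20, 40 and 300 mM imidazole for binding, washing and elution. Add a 5 mM MgATP wash to remove chaperones.
- Desalt immediately into the same buffer with 200 mM salt, and avoid concentrating the fragile pair. Spin hard, then quantify by Bradford and check a gel.
- Include wild type and a Walker B mutant (E193Q in yeast) every round. Background below about 10% of wild type is adequate.
- Assay at two or three matched protein concentrations in identical buffer, because Msp1 activity depends on hexamer assembly.

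Pilot wild type, the Walker B control, one stable and one troublesome mutant first, splitting the cells to purify with and without 1 mM ADP throughout. ADP can change an AAA-ATPase mutant's yield and apparent activity in ways that assay ATP doesn't erase, though Msp1 may differ. Equalise ADP carryover in the assay, and if yields or rates shift, purify the whole panel both ways.

If background stays high, add gel filtration, or switch to Strep if the whole panel needs it. Reserve MBP for mutants that still precipitate, with a matching wild-type fusion, since it can keep misfolded protein soluble.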